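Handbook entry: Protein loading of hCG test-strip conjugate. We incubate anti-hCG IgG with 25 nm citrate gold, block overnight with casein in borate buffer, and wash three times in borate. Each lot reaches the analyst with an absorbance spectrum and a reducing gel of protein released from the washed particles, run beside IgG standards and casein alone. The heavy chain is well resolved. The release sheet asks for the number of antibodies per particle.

A gel of washed gold counts only the antibody that survived blocking and washing. When the blocker is excess PEG-thiol left overnight, adsorbed antibody can become undetectable, even if added first and below saturation. That case calls for a sulfur-terminated PEG linker, which keeps roughly half the input. Findings differ among laboratories, so check retention if you ever switch to a thiol blocker.

These lots are blocked with casein and meet no thiol reagent during manufacture. Keep the passive coating and count as usual.

1. Divide the washed sample's absorbance at 450 nm (1 cm path) by 1.1 × 10⁹ M⁻¹ cm⁻¹ to obtain particle molarity. Use the washed sample because spinning loses gold.
2. Multiply by the suspension volume represented in the lane, in liters, so that gold and protein refer to the same aliquot.
3. Read IgG mass by comparing heavy chains with the standards, because total protein would include casein.
4. Divide that mass by 150,000 g/mol and then by the moles of particles. Enter the result on the release sheet.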